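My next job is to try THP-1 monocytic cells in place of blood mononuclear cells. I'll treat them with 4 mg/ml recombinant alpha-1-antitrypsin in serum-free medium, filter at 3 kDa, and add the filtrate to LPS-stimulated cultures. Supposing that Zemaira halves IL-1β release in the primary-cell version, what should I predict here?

That halving comes from protein made by another process. A shared name leaves much of a reagent's chemistry open, so activity can vanish between sources. Antimycin A, a respiration blocker, arrests heart-derived cells from one lot and hardly touches them from others, and no one knows why. If Zemaira is my exceptional bottle, I could discard a perfectly usable cell line.

In primary cells, activity accompanies the free thiol at Cys232 and probably requires it. Zemaira, reduced during purification, is thiol-rich, whereas thiol-poor Prolastin and recombinant protein give about nothing. I therefore suspect no suppression, though the ranking inverts with ATP and might also change with cell type. Before promising any figure, I'll check that LPS alone releases enough IL-1β, since cell lines can need a second signal, then assay thiols in both buffer-exchanged proteins and compare their filtrates on one THP-1 plate.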